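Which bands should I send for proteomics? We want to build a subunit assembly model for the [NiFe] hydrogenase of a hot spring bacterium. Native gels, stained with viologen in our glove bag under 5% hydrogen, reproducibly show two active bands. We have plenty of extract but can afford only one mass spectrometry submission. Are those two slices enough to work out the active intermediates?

Best answer: The usual approach is to cut whatever stains in the bag, but dilute hydrogen may hide a dominant complex, which your model would then omit.

Rerun duplicate gels first. Enclose one anoxically with buffer and 1 mM benzyl viologen, purge the sealed container with 100% H2 using safe venting, and leave it under that gas until the band count settles. Choose your slices from this gel.

Your enzyme may behave differently from the one behind this advice, so compare the other gel, stained equally long with the same dye in the bag.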